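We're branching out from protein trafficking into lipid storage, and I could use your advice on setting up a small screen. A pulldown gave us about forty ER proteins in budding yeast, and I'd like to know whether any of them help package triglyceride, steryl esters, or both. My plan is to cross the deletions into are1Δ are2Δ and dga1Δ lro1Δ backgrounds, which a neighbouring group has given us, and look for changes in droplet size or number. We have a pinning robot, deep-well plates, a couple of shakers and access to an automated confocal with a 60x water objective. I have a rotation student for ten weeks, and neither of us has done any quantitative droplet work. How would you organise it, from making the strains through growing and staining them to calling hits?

I'd start crossing immediately and pilot the imaging meanwhile, because the eighty triple mutants are the bottleneck. The are1Δ are2Δ background reports on triglyceride, and dga1Δ lro1Δ on steryl esters.

- In weeks 1 to 5, mate, sporulate and select haploids by pinning. First check that the backgrounds carry SGA haploid selection markers and that all three deletions are separately selectable. Otherwise, transform in PCR-amplified deletion cassettes with an unused marker. Keep two PCR-verified isolates each, and include sei1Δ controls in both backgrounds.
- In weeks 6 to 8, grow 600 µL synthetic complete cultures in shaken deep-well plates at 30°C, sampling at mid-log and 24 hours. Also grow the dga1Δ lro1Δ set at 37°C for 24 hours from OD600 0.1, which raises steryl ester content and droplet number. At 30°C its droplets are so sparse that even sei1Δ looks mild, so you could miss hits. Scatter parental wells across every plate, record ODs and check viability at 37°C, since slow growth changes droplets.
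- Stain with fresh BODIPY 493/503 at 1 µg/mL for 15 minutes in concanavalin A coated glass-bottom plates. Take stacks at 0.4 µm steps, covering 200 cells per strain on three separate days.
- Segment with Cellpose and CellProfiler, measuring droplet number and integrated intensity, as most droplets are too small to size accurately at 60x. Compare distributions, since tiny and supersized droplets can cancel in a mean.

Call hits when both isolates reproducibly differ from their own parent at the same temperature by over three standard deviations of the parental wells. Trust negatives only where sei1Δ is clearly abnormal, though warming may not expose every gene. Spend the last fortnight on complementation and lipid TLC, which separates altered packaging from altered lipid amounts.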